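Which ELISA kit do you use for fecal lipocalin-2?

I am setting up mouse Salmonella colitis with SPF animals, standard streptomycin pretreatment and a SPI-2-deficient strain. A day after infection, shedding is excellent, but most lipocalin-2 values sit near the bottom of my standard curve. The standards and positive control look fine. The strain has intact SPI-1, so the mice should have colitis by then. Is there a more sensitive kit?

Your kit is probably right. Streptomycin can let a SPI-2 mutant fill the gut while causing hardly any inflammation at 24 hours. SPI-1 drives early disease, but having the genes does not guarantee it: the community left behind by the antibiotic matters too.

Try ampicillin pretreatment, which can raise day-one lipocalin-2 by around two orders of magnitude. Your strain must already be resistant, or leftover drug may suppress it. Gavage once with 20 mg ampicillin sodium salt in 50 µL sterile water, wait 24 hours, and give 5 × 10^7 CFU orally.

Run a small pilot first, since the supporting evidence comes from one institution and the trigger is unknown. Lipocalin-2 should be low immediately before infection. A day later, you want roughly 10^9 CFU/g feces, lipocalin-2 well over 200 ng/g, and cecal histology that agrees.

If you switch, switch every group, and keep the streptomycin data separate. Use littermates for any genotype comparison, because differences in flora can pass for effects of a gene.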